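A standard background can have effects of its own, which are easily mistaken for those under study.

In yeast, the plasmid pESC-LEU is used to make proteins containing a light-triggered cross-linker. It also bears a transfer RNA gene that reportedly reduces insertion of the cross-linker, by an unsettled mechanism, so proteins that touch can appear not to.

In fruit fly pupae, the repo-GAL4 stock is used to switch on a blocking gene in glial cells. For unknown reasons, the stock alone can stall the removal of nerve-muscle junctions, exaggerating the need for glia. Each tool is wrongly presumed inert.

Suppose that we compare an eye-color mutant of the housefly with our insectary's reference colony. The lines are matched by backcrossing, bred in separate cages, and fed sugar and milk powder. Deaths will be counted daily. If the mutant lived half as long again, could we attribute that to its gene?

Our colony is presumed neutral just as the plasmid and driver are, and any frailty in it would be scored as mutant longevity. In Drosophila, common and symptomless Nora virus probably produces false gains of 30–60% in this way. Whether a housefly virus does likewise needs checking. Because infection can return, a single repair or backcross will not suffice.

1. Test aged flies from every colony by RT-qPCR, choosing viral targets by RNA sequencing, since Drosophila assays may miss them.
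2. Pilot the Drosophila egg treatment, three minutes in 3% bleach and two one-minute rinses, then treat all lines.
3. Restore bacteria from fresh food or cultures, never from untested flies' feces.
4. Retest descendants and each aged cohort, handling clean cages separately.
5. Repeat the comparison, and withhold the genetic claim if the control catches up.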